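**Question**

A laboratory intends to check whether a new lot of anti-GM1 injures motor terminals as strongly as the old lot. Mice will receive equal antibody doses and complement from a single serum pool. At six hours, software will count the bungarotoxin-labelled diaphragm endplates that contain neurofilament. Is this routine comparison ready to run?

**Model answer**

Variable complement activity is the obvious concern, but one serum pool supplies both groups. The weakness lies in equating a marker's presence with its owner's condition, since molecules can persist independently of their source. Natural killer cells, for instance, take CD3 from activated T cells they touch, and get mistaken for them.

Here the stain would be attesting to an intact terminal. Six hours after anti-GM1 injury, neurofilament can be broken up yet still present. A potent lot and a weak lot could both give high counts and be declared equivalent.

The outcome must change first. Fix scoring criteria on injured and uninjured reference tissue. Pick at least 100 endplates per mouse using only bungarotoxin, and classify them, blind to lot, as normal, fragmented or absent. Compare lots by each animal's percentage of normal, continuously branched terminals, treating both other categories as injured.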